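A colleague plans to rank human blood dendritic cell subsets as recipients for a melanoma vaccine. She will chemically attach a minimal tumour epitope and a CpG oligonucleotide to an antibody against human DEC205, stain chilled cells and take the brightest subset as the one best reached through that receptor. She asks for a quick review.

Brightness could reflect the cargo. On mouse dendritic cells, OVA257–264 coupled to anti-DEC205 binds independently of the receptor, even when chilled, and attached phosphorothioate CpG adds another route. Whether her epitope and human cells behave likewise is unproven. She should start with a longer peptide or genetic antigen fusion, which cures the mouse peptide effect but leaves CpG binding. For each cargo, she should compare bare antibody, conjugate and identically loaded isotype at a subsaturating dose, and pre-block separately with unlabelled antibody, free peptide and non-stimulatory oligonucleotide. Rank subsets only with a conjugate that proves selective.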